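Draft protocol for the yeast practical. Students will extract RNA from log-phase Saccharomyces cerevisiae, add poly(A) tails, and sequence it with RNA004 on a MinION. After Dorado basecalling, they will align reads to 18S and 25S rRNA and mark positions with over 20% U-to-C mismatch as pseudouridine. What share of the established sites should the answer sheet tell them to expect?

I wouldn't print a figure yet. The exercise recognises its target by a flaw in how the target is read, and flaws need not survive a change of technology. A more accurate system can give an emptier answer.

The C calls are such a flaw, familiar from RNA002 and largely removed by RNA004 basecalling. I suspect that students would miss many established sites and decide that the ribosomes were poorly modified. The share can't be predicted, since some contexts may still miscall strongly, rRNA is crowded with other modifications, and results differ among labs. Revise and pilot it as follows.

1. Turn on Dorado's pseudouridine calling. Drop the mismatch threshold, and never add C calls to the modified total.
2. Prepare unmodified 18S and 25S transcripts in vitro, and process them with the same model and thresholds.
3. Exclude variant positions, and require 20 reference-matching reads classified as modified or canonical.
4. Subtract the control's false-positive rate for the centred 9-mer from each site's modified fraction, keeping values of at least 20%.
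5. Mark sites within five bases of another modification as uncertain. Give high confidence only to the remaining passes that have independent support.
6. Check both scores at established, isolated sites, and base the answer sheet on that pilot.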